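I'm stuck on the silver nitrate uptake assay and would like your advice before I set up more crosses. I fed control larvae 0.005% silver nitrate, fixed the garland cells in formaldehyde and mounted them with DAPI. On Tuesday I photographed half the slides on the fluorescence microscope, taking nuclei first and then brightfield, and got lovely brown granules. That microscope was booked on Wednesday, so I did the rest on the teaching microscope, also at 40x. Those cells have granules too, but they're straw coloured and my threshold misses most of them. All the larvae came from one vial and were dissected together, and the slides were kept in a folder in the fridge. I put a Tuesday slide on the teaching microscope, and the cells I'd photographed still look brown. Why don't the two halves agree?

Tuesday's DAPI exposure most likely darkened the granules before you photographed them. Near-UV light turns the straw coloured deposits permanently brown, probably by reducing them to metallic silver, and Wednesday's cells never had that treatment. The persistent brown on the teaching microscope argues against a camera difference.

Check an area of a Tuesday slide that you never illuminated, which should still be straw coloured. Then photograph a Wednesday cluster before and after UV through the DAPI filter, starting with about 10 seconds on a mercury lamp. If it browns, you have your answer, and can probably rescue that half.

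Lamps differ, so time how long a control takes to stop darkening. Find each cluster in brightfield, give it that exposure with the same objective and lamp power, and reimage both halves on one microscope with fixed exposure and white balance. Reset your threshold against identically exposed cells from larvae fed no silver, and go ahead with the crosses, making this UV step routine before brightfield photography.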